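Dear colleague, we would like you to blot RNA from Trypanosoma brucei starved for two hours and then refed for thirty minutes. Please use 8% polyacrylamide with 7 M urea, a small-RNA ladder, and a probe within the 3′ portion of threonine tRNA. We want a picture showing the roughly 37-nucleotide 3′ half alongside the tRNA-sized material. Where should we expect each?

Predicting position from length does sometimes fail for structured RNA. On this gel, threonine tRNA that has lost CCA during starvation runs just above intact tRNA, so those two must be distinguished by their 3′ ends. The suggested explanation is that a difference in folding outweighs the three missing nucleotides.

Such a swap depends on the lengths being close, about 4% apart in that case. Your fragment is around half the length of its parent, and it runs far below both tRNA-sized forms under these conditions.

Expect the usual order, with tRNA-sized material high and the half much lower, near 37 nucleotides. The half persists for up to two hours after refeeding, so your sampling time is suitable. I'll run the blot as requested and label both regions from the ladder.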